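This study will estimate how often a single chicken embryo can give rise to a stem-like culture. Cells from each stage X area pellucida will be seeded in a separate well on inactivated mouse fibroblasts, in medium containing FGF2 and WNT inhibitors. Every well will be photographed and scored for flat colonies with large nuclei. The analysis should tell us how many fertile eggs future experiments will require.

A quick estimate on primary mouse embryonic fibroblasts would blame the eggs for failures caused by the feeder. Expect roughly one embryo in ten to succeed on them, even with both inhibitors, whereas most succeed on the STO line. We will therefore use inactivated STO with IWR-1, XAV-939 and 4 ng/mL FGF2. Because the supporting evidence is narrow, we will first test our batch on spare embryos. Efficiency equals embryos yielding stem-like colonies divided by embryos seeded, and embryos required equals cultures wanted divided by efficiency. Each culture should last only several passages.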